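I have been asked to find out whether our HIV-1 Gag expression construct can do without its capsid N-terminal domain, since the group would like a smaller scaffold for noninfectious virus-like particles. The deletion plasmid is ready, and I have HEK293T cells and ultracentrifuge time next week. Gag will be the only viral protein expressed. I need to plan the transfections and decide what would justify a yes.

The usual test is to filter the medium, pellet it through sucrose and look for Gag, but that shows only that Gag leaves cells in sedimentable form. This very deletion, expressed alone in HEK293T cells, gives a Coomassie-visible band while the cells show large, dense membrane patches and no recognizable particles. A gel alone would lead me to the wrong answer, so microscopy is the booking that matters most.

I will transfect the deletion, full-length Gag and empty vector in parallel. Full-length Gag shows whether I can find normal particles, and empty vector shows what these cells look like without Gag.

At 48 hours I will collect the medium, filter it, pellet it through sucrose and blot for Gag. I will keep part of each pellet resuspended without detergent, so that its membranes survive.

I will fix the cells from those same dishes in 2.5% glutaraldehyde, have 60–80 nm sections cut, and view them by electron microscopy at 50,000×. This happens however healthy the band looks.

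I will read the full-length sample first, looking for spheres about 100 nm across. If there are none, I repeat the experiment. If the control works and the mutant has spherical buds and free particles, I accept that it forms virus-like particles. If it has a band and only patches, I report release of pelletable Gag with abnormal assembly.

Before writing that no particles are released, I must also image the mutant and full-length pellets, because sections could miss irregular particles. Shedding of aggregated Gag on membrane fragments is another possibility, which nobody has tested. Irregular Gag-lined vesicles would not separate these explanations, since budding and resealing could both produce them.

My answer will apply to Gag expressed alone in these cells, and I will recommend the smaller scaffold only if I see it making spheres.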